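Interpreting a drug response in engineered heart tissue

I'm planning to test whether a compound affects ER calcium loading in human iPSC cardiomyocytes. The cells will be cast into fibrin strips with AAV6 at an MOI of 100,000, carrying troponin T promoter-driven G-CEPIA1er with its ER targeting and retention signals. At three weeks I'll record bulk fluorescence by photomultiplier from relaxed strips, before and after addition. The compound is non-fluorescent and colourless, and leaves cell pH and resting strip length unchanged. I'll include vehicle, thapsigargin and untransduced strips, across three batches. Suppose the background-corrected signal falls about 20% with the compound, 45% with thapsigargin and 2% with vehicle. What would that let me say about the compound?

Because a photomultiplier pools all the light, the first thing to consider is whether strong viral expression has put some sensor outside the ER. For that to reverse your reading, the misplaced fraction would have to produce most of the compound's response. This is unlikely. G-CEPIA1er has a dissociation constant of several hundred micromolar, so cytosolic sensor would be dim and almost indifferent to ordinary cytosolic calcium changes. The targeting and retention signals favour the right location, and the 45% fall with thapsigargin shows that much of your signal comes from a SERCA-filled store. Stray sensor would mainly add a constant background and shrink the percentage change.

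A single-wavelength signal can also fall through bleaching, movement, acidification or absorption of light. Here, vehicle drift is only about a tenth of the effect, you record relaxed strips of unchanged length, and the compound is colourless and leaves cell pH alone. None of these is a plausible source of a 20% fall.

You could therefore say that the compound lowers resting ER/SR luminal calcium in the cardiomyocytes of these strips. After subtracting vehicle, the fall is about 18 percentage points against 43 for thapsigargin, or roughly 40% of the thapsigargin response. Report that as a fluorescence comparison, since the sensor is nonlinear and thapsigargin may not empty the store completely, so it does not mean that 40% of the calcium was lost. The result also leaves the mechanism open, as reduced SERCA uptake, increased leak and reduced calcium supply to the cell could each lower loading. Following the rate of store decline after SERCA blockade, with and without the compound, would be a useful next test for increased leak.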